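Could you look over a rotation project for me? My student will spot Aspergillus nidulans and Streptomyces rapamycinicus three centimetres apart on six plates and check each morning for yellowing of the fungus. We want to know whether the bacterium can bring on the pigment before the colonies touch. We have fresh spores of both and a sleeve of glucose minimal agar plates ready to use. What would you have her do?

Have her pour new plates. This bacterium does induce pigment from a distance, and sparse mycelium displays it clearly, whereas thick growth on minimal agar seems to show it poorly. She could wrongly conclude that nothing diffuses. Use agar containing only 0.52 g KCl, 0.815 g KH₂PO₄ and 1.045 g K₂HPO₄ per litre. Fill two opposite 15 mm wells, one with Aspergillus minimal agar for the fungus and one with M79 agar for the bacterium. After inoculating, keep them at 30°C for a week beside fungus-only plates. She should count yellowing as induction if it precedes contact and those controls stay pale.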